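In live budding yeast with a 256-copy LacO array, GFP-LacI (GFP on the N-terminus) carrying the CLN2 PEST degron gives spots about 15-fold dimmer than degron-free GFP-LacI from a weak promoter, at about the same low background fluorescence. Adding a degron is a tempting way to cut background, and it does so about tenfold, but it leaves the spots barely visible. Matching the background does not guarantee matching the signal.

**How should I lower the background instead?**

Express degron-free GFP-LacI from the weak REV1 promoter, in place of a degron fusion from the HIS3 promoter. You get the brighter spots while keeping the low background.

**Why is the degron fusion dimmer?**

The cause is unproven. One possibility is that degradation removes LacI while it is bound to DNA, acting as an extra off-rate. Alternatively, equal fluorescence may not mean equal amounts of working protein: the degron could impair binding, or partial breakdown could leave fluorescent fragments that cannot bind. The weak promoter helps whichever is right.

**What if I need to keep the degron?**

Move GFP from the N-terminus of LacI to the C-terminus. At low expression, this makes the degron fusion's spots about fivefold brighter and more than halves the background. Whether it then equals stable protein is unproven. Moving GFP does not brighten spots when stable protein is highly expressed.

**What if I need very low expression?**

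Express degron-free LacI with C-terminal GFP from the REV1 promoter. Use an array of 32 symmetric operators, with each pair flanked by binding sites for the nucleosome-displacing factor Abf1. Spots stay near that array's maximum brightness down to an estimated 30 nM protein, and the combination works in haploids and diploids. Plasmid instability makes longer symmetric arrays hard to build.

**Does this apply to my system?**

The penalty is established for this degron on N-terminally tagged LacI at low expression in budding yeast. It is unproven for other degrons, DNA-binding proteins and organisms, so allow for it there and try a weak promoter first.

**Should I replace a degron fusion I already use?**

By default, choose stable protein from a weak promoter. To check your own case, image both versions with the same tag position, array and settings, using a few independent transformants. Compare spots in cells with matched nuclear background, at the low level you intend to use. If the two are similar, removing the degron gains you no brightness, so keep either. If the stable version is clearly brighter, switch to it.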